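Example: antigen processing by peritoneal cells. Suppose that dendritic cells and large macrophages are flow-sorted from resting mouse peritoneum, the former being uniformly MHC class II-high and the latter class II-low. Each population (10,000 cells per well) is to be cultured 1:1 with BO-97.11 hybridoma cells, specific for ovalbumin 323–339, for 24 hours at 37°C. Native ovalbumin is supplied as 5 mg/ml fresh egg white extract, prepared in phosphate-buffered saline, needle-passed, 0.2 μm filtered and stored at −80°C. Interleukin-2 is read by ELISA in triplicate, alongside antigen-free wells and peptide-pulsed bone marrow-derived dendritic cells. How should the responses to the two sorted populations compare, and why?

I start from what the hybridoma needs, which is ovalbumin peptide on I-Ab, assuming H-2b mice. It depends little on costimulation, so IL-2 should mainly reflect the number of peptide–class II complexes. The extract supplies roughly 2.5 mg/ml ovalbumin, ample for uptake by either population. The macrophages will ingest plenty, but they degrade it vigorously and have little class II to load.

Could fragments in the extract bind surface class II and bypass processing? Fresh egg white is rich in protease inhibitors, folded ovalbumin resists proteolysis, and storage at −80°C gives little opportunity for cleavage. Traces of peptide are possible, but to reverse the ranking they would have to favour the macrophages, whereas direct loading also favours cells with more class II. Fixed presenting cells would test this if I needed formal proof of processing.

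I also wonder whether the macrophages could raise their class II during culture. That generally takes substantial interferon-γ and a day or more, so I doubt they would close the gap.

I therefore expect clearly more IL-2 with the dendritic cells, a weak or near-background response with the large macrophages, and little in antigen-free wells. The difference reflects class II presentation capacity and does not imply poor macrophage uptake or proteolysis.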